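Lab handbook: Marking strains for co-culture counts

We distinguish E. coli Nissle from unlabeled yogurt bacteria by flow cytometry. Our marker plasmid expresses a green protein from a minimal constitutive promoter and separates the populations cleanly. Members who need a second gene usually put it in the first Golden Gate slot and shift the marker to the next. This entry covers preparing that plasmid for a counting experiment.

1. Keep the marker's original upstream junction if possible. Polymerase contacts that DNA, so four changed bases can shift expression tenfold or more.
2. Otherwise, measure the marker behind each required junction to find the worst.
3. There, insert 36 random bases between scar and promoter. Screen a library, because spacers designed to be neutral behave unpredictably.
4. Measure about two 96-well plates of clones and keep those matching the original brightness, which you know works.
5. Retest, sequence and verify the final plasmid in Nissle, since evidence across strains is thin.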